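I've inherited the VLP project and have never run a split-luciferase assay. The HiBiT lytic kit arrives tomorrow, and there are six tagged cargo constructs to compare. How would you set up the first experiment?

I'd use tomorrow to find the assay's linear range, then compare all six constructs in one transfection. The assay is simple: the HiBiT tag binds LgBiT in the reagent to form a luciferase, so light tracks the amount of tagged protein.

For the practice run, make tenfold dilutions of an existing tagged prep, transfected cell lysate or HiBiT control protein in PBS with 0.1% BSA. Bring the lytic buffer to room temperature and freshly add LgBiT at 1:100 and substrate at 1:50. Mix 50 µL of reagent with 50 µL of sample in an opaque white 96-well plate, shake briefly, and wait 10 minutes. Read luminescence without a filter for 0.5 to 1 second per well. Use dilutions where tenfold less sample gives tenfold less light.

For the comparison, transfect 293T cells at 70 to 80% confluence in six-well plates using the lab's existing plasmid ratios, ideally with three wells per construct. Include three wells of untagged VLPs for background and a known packaged cargo if you have one. Untagged MMLV/VSV-G particles can give signal that buffer and untransfected medium miss, so measure this for your own system. If the cargoes are separate from Gag, run each without Gag too. At 48 hours, clear the medium at 500 g for five minutes, pass it through a 0.45 µm PES filter, and lyse the cells separately. Read both in duplicate, starting at 1:10 and 1:100 for medium and 1:100 and 1:1,000 for lysate, with buffer blanks and matching untagged dilutions. Leave empty wells around bright samples, since light bleeds between neighbours.

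Subtract buffer, then the untagged reading, scaled to capsid content for medium samples. Treat anything within three standard deviations of untagged as undetected. Correct for dilution and volume, and compare both total released signal and the ratio of medium to cell signal. That separates poor expression from poor release. If everything is dark, your positive control tells you whether to suspect the reagent or the transfection.

Medium also contains free cargo, so treat this ranking as a shortlist. Pellet the best two or three and the untagged control through 20% sucrose, confirm enclosure with proteinase K with and without detergent, and normalise to capsid before testing delivery.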